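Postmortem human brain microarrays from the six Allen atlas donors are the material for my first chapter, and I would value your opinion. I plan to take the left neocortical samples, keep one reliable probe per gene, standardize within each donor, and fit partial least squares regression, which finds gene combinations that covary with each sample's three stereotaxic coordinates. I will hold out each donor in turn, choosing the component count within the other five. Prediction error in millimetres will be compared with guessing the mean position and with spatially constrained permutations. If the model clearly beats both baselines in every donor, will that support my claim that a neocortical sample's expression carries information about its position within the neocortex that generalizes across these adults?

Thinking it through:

The held-out brain differs from the training brains in age, postmortem interval, RNA quality and array batch, so I first wonder whether those could masquerade as position. A donor-wide shift in expression is removed by standardizing within each donor, and a peculiarity of one brain cannot teach the model where samples lie in another. Standardizing the test donor uses its expression values but none of its coordinates, so the answer does not leak. Uneven sampling could shift that donor's mean and bias the predictions, but this would tend to increase error.

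Next I consider whether the model has an unfair advantage over its baselines. Neighbouring samples resemble each other, so free shuffling would destroy smoothness along with position and produce a null that is too easy to beat. Your spatially constrained permutations address that, and holding out whole donors keeps neighbouring pieces of the same brain from straddling training and testing. Thousands of genes offer room to overfit, but the component count is chosen within the other five donors, leaving the test errors untouched by tuning.

Could gross anatomy supply an easy win? With cerebellum or subcortex included, merely recognizing tissue type would predict coordinates. Restricting the analysis to left neocortex removes that shortcut and also avoids the difficulty of separating mirror-image locations. Regional differences in cell composition or layer thickness may well drive the prediction, but those are legitimate ways for expression to carry positional information. You are not claiming that the genes specify position.

Finally, six donors are few, and the folds share training data, so they are not six independent replications. That would matter for a population estimate, whereas your claim concerns these adults and demands success in each.

Yes, I am confident that clearly beating both baselines in every donor would support the claim as you have worded it. The design tests exactly that kind of generalization, and I would go ahead as planned.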